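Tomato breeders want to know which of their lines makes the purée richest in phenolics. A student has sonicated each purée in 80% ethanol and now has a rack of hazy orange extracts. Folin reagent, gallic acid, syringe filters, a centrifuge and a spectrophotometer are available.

**When should the student remove the haze?**

She should resuspend each extract, complete the colour reaction, and only then filter through 0.22 μm nylon and read promptly. Standards and blanks get identical treatment.

**Why not centrifuge at the start?**

Like early filtration, this can discard reactive material that sonication left on particles. Values may fall by a fifth to a third, unevenly between lines.

**How can she tell whether tomato is affected?**

That estimate rests on narrow evidence, so she should split several extracts and calculate the percentage shortfall as 100 × (1 − clarified before/clarified after).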